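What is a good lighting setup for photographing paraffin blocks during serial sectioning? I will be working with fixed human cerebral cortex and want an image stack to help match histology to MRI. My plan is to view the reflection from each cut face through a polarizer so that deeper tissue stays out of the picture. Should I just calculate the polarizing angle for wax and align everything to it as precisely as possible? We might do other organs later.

Paraffin-embedded human neocortex photographs better with the light slightly off that angle than exactly on it. Precise Brewster alignment gives you poor tissue contrast and prominent vertical stripes, perhaps left by the knife.

Calculate the angle anyway as a starting point: arctan(1.54) is about 57° from the surface normal. Put the camera on one side and the light on the other, with the polarizer passing the s-polarized reflection. Now lift the light alone by a few degrees and tilt it toward the block. The tissues become easier to distinguish and their brightness order inverts, so tell gray from white by anatomy and revisit thresholds after any lamp movement.

Don't keep lifting to get a stripe-free picture, because submerged tissue can start showing through. Look for it where an edge runs down into the wax.

Other organs may benefit too. Compare exact alignment with several raised positions on a spare face, and keep exact alignment if it already shows their anatomy clearly. For your cortex, use the smallest lift that gives good contrast, keep it constant, and live with some stripes.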